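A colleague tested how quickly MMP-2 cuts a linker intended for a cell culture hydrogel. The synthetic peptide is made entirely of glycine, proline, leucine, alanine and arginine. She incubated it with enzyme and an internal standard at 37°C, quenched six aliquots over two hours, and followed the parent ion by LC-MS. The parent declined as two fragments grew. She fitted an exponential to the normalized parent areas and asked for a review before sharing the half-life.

Her analysis is appropriate. The thing to consider with a parent-ion assay is whether uncut peptide could have moved to another mass. That happens with oxidizable peptides, particularly those containing methionine, which can gain 16 Da during the incubation while the backbone stays whole. In such cases the oxidized areas must be added to the unmodified area, and a blank without protease may not reveal the extent of the problem.

This linker contains no methionine, cysteine, tryptophan or other residue that oxidizes readily under these conditions. The parent ion therefore represents the uncleaved material, and extra channels would add nothing useful. The growing fragments also give direct evidence that the loss is cleavage.

She should keep R(t) as the parent area divided by the internal standard area, fit R(t)/R(0) = exp(−kt), and report the half-life as ln(2)/k. Provided the curve follows the points, the value is ready to share, along with its uncertainty, the temperature, and the enzyme and linker concentrations.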